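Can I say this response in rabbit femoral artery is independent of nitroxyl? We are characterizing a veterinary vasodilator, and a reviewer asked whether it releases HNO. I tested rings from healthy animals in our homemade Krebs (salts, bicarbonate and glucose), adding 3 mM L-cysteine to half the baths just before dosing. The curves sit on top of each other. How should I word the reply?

Best answer: Call the result inconclusive, give your buffer recipe, and redo the experiment with roughly 26 µM EDTA from start to finish. With no chelator, a vessel can relax almost normally to a true HNO donor despite plenty of recently added cysteine. EDTA brings the inhibition back.

That knowledge comes from Angeli's salt in rat mesenteric arteries, so rabbit tissue may behave differently. You can check by running Angeli's salt next to your drug, each with and without five minutes of 3 mM cysteine. Use rings from the same healthy group, as a working control in diseased vessels would not vouch for yours.

Send the reviewer the change in maximum and the pEC50 difference (control minus cysteine), with confidence intervals. A lower plateau and a move to the right are both forms of inhibition, and either is enough. Should only Angeli's salt be inhibited, write that your data argue against extracellular HNO. Should both be inhibited, write that they support HNO involvement, but avoid "prove." If neither changes, the test has not worked.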